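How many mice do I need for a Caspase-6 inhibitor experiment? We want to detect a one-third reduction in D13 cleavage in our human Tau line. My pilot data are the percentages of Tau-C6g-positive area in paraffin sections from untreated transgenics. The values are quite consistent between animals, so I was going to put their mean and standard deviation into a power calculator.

Those values cannot size a cleavage experiment. Tau-C6g also stains paraffin-embedded wild-type brain, which has no matching epitope, so your entire pilot signal could be cross-reactivity.

Repeat the pilot by denaturing western, using recombinant human Tau cut with Caspase-6 as your standard. Require a band at Tau's size that appears in neither wild-type lysate nor uncut Tau. If you can quantify it reproducibly, use its variance. If none appears, you lack a usable endpoint, but you have not excluded cleavage, because this antibody can overlook cleaved Tau from brain.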